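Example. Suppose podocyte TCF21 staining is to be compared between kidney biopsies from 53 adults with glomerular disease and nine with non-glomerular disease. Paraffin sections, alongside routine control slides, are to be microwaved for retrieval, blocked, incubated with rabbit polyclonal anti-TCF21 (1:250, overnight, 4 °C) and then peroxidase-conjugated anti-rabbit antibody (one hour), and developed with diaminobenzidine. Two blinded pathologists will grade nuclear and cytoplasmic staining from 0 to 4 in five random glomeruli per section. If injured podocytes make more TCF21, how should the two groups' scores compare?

Let's first see whether the antibody could run out. At 1:250 we have roughly 1 µg/mL, so 100 µL holds a few hundred billion molecules. A few thousand podocytes with perhaps 100,000 targets each offer only a few hundred million sites. Even allowing for other cells, we have a large excess, and overnight is ample for penetrating a section a few micrometres thick.

Next, could the brown signal saturate? Diaminobenzidine does flatten at high density, but to erase the difference, our comparison biopsies would need to be near grade 4 already in both compartments. TCF21 is normally nuclear, so even strongly stained nuclei would leave us room in the cytoplasmic score. Compression is more likely than a lost difference.

Then we set podocyte loss against increased expression. Losing, say, a quarter of the cells would cut total stain, but the survivors would still look darker. Loss should dominate only in heavily scarred glomeruli, where little remains to grade.

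So, if injured podocytes make more TCF21, we expect higher scores in the 53 glomerular biopsies than in the nine others, with stronger nuclear and possibly more cytoplasmic staining, and some overlap between groups. The grades give us the direction of change, but not a fold increase.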